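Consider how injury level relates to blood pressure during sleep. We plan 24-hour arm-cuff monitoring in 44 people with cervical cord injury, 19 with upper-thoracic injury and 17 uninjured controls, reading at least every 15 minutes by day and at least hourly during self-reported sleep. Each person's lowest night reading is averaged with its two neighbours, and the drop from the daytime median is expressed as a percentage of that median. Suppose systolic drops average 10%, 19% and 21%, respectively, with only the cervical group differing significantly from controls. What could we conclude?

Our dip is built around the night's lowest reading, so it will be larger than one based on the whole sleep period. Could transient lows have created the group difference? They would have to deepen the control dip by an extra 11 percentage points, roughly 13 mmHg. Because we average three readings, a single stray value would need to be about 40 mmHg too low, and to occur routinely in controls but not in the cervical group. That is implausible. We apply the same rule to everyone, and pressure is usually most labile after cervical injury, so picking out lows would, if anything, narrow the gap.

We can conclude that the nocturnal systolic fall is blunted after cervical injury, to about half that of controls, consistent with interrupted descending sympathetic control. The upper-thoracic group's fall appears largely preserved, although groups of 19 and 17 cannot exclude a modest difference. We would report the figures as falls from the daytime median to the night-time trough.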